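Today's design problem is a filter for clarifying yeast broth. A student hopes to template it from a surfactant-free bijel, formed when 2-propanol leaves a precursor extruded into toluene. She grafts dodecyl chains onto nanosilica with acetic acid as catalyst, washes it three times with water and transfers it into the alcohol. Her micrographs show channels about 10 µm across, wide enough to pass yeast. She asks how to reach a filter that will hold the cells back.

Most of us would first adjust the silane dose, guided by contact angles. But those angles barely reveal the trouble, which is that her washed silica is still near pH 3. She should titrate it to pH 7–8 with 0.1 M NaOH while it is in water, and then move it into alcohol. The particles retain more charge and, contrary to what adsorption barriers suggest, give channels around ten times narrower. If solidifying the filter requires a different oil, she must screen pH against grafting again before testing cell retention.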